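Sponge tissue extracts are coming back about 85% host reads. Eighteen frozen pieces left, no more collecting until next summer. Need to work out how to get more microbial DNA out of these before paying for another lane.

Your best bet is to separate microbial cells from sponge material before extraction. Trial it on part of one piece, cut while frozen, keeping an untreated portion for comparison.

1. Mince about 0.5 to 1 g in 10 mL of cold calcium- and magnesium-free artificial seawater with 10 mM EDTA, then homogenise gently to release the microbes.
2. Strain through 40 µm mesh and spin at about 500 g for 5 minutes to remove sponge cells and nuclei. Save that pellet, since large symbionts can settle too.
3. Pass the supernatant through a 5 µm filter and pellet at 10,000 g for 15 minutes.
4. Extract half directly by bead beating. Wash the rest free of EDTA, treat with DNase I in its buffer, and inactivate it before extracting. This removes free host DNA, but can also cost you microbes damaged by freezing.
5. Compare the fractions by qPCR for 16S and a sponge nuclear gene, then sequence about a million reads from the best and the untreated control to check host fraction and community bias.

If separation fails, try the NEBNext Microbiome DNA Enrichment Kit on existing extracts, though it needs long DNA and a well-methylated host genome. Price deeper sequencing too, because reaching 50% microbial reads only saves about threefold, and sequencing your existing libraries uses no tissue.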